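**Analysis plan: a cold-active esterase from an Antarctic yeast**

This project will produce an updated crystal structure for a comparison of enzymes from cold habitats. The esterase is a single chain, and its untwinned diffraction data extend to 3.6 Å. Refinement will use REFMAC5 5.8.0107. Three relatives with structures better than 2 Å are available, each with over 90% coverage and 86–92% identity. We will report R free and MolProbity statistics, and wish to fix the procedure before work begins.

All runs will omit riding hydrogens (MAKE HYDROGEN NO). Although they add no refined parameters, they usually raise R free by about half a percentage point in REFMAC5 refinement of single chains worse than 3 Å. The effect of omission on clashes and geometry is unsettled. X-ray weighting will remain automatic, because manual tuning usually gives slightly higher R free.

We will begin with the relative having the smallest sum of global and local r.m.s.d., generating ProSMART restraints with `-restrain_all -side -sigmatype 0`. Stage one will comprise 40 cycles with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. Stage two will refine that output for 20 cycles with RIDG DIST SIGM 0.01 and no external restraints.

This sequence gives the lowest R free more often than simultaneous use or either restraint type alone, but no protocol wins for most structures. LORESTR will therefore compare other homologue sets, hydrogen-bond restraints and jelly-body restraints alone. We will report the model with the lowest Q-score, which combines R free and MolProbity percentile.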